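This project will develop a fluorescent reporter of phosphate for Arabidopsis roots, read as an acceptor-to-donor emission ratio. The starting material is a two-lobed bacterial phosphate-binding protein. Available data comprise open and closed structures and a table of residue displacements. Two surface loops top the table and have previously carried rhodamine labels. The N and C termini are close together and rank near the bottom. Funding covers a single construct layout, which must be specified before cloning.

Design. We will fuse fluorophores to the termini of the intact protein. Displacement ranking ignores rotation: in E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ², so efficiency E can change at fixed separation r. Tolerance of rhodamine also does not establish tolerance of whole proteins.

Screen. Five donors and five acceptors, including native and circularly permuted versions, will be fully crossed without preselection. Each pair will be scanned at low and saturating phosphate.

Hit definition. Donor and acceptor peaks must move oppositely in independent preparations. Either direction qualifies. Intensity changes lacking this pattern will be excluded, however large. Hits will be ranked by fractional ratio change and retested with all nine combinations of three-, five- and seven-residue linkers.

Validation. We will require a reversible change in E = 1 − τ(sensor)/τ(donor alone), where τ is donor lifetime. Titrations will cover phosphate, competing anions and mixtures, followed by calibration in root cytosol.

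Contingency. Support for terminal fusion is limited, so an empty screen will redirect future work to exposed loops away from the pocket.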